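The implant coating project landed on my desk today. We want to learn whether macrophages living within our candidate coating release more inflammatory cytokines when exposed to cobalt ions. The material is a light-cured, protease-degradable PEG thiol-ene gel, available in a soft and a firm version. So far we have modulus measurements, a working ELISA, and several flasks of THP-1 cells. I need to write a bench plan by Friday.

The decision that matters most is when the cells become macrophages. Differentiating them on plastic would be convenient, but those cells can fare badly under curing conditions that leave monocytes healthy. Free radicals are the main suspect, with detachment injury and poorly matched ligands also possible. I could end up blaming cobalt or the coating for damage done during casting. I will therefore embed monocytes and add PMA afterward.

1. I will make precursor in PBS with 7 mM norbornene groups on eight-arm PEG, 5 mM crosslinker thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP as my soft starting recipe.
2. I will add untreated monocytes at 5 million per mL, cast thin 25 µL gels, and cure them for two minutes at 365 nm and 10 mW/cm².
3. Each gel will spend 72 hours in 500 µL of RPMI with 10% serum and 200 nM PMA. Monocyte controls will get no PMA.
4. I will wash at least twice and supply PMA-free medium before adding cobalt. If baseline secretion is high, I will try longer washes or a rest period.
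5. On days 1, 3, and 7, I will count live and dead cells in confocal stacks.
6. For phenotyping, I will digest four pooled gels in 1 mL of 300 U/mL collagenase at 37°C for up to 30 minutes, pipetting every ten, then spin at 150 × g for five minutes.
7. I will stain surface CD11b, fix, permeabilize, and stain CD68. By flow cytometry, the cells should resemble macrophages made on plastic more than my untreated controls.
8. I will repeat both checks in the firm version and express cytokines per viable cell.

The evidence covers one cell line in one soft gel, and experience elsewhere is mixed. My first week will go to checking viability with both orders in our own material.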